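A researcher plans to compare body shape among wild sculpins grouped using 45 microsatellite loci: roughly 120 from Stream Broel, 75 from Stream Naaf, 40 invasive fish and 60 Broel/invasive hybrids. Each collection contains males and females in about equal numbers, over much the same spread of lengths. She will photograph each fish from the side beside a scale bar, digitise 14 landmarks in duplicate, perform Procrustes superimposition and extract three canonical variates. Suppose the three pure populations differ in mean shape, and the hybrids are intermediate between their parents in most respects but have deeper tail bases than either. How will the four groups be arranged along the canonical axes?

I'll begin with the geometry. Fourteen landmarks give 24 shape variables after superimposition, and four group means span at most three dimensions, so three canonical variates capture all the separation among those means. Hybrids that were simply a blend of their parents would lie on the line joining Broel and invasive fish. A tail base deeper than either parent's cannot come from such a blend, so it must move them off that line.

Could size or sex be creating the differences? Sculpins change shape as they grow, and the sexes can differ, but the collections would need substantially different compositions for this to shift their relative means. Here both sex ratios and length ranges are similar, so these factors should mainly add scatter within groups. I also wonder about chance separation, since the analysis seeks out differences. With about 295 fish, 24 variables and at least 40 fish per group, that should exaggerate the spacing only modestly, provided the duplicate digitisations are averaged.

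I therefore expect the three pure populations to form distinct clusters, possibly overlapping at their edges, with their centres making a triangle that probably lies mostly in the first two axes. The hybrids should fall between Broel and invasive fish along the direction separating those parents, but be displaced sideways in a direction associated with a deeper tail base. That displacement will most likely show on the third axis, with the hybrids towards one end and the pure populations closer together. If it is large, or resembles the way Naaf fish differ, some will appear on the first two axes instead, since axis order depends on the size of each difference relative to variation within groups. The hybrids should thus look intermediate in the main plot while having a distinctive shape of their own in the full space.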